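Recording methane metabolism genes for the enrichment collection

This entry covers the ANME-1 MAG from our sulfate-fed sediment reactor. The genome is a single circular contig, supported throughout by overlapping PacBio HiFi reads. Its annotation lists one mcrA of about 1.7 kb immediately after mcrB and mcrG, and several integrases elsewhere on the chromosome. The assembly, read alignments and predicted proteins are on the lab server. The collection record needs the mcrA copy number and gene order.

Use the standard procedure. Annotation can undercount ANME-1 mcrA when a contig ends inside the operon copy and only a separate, integrase-flanked copy of about 1.4 kb gets called. This genome is closed and its operon copy is whole, so that problem does not apply.

1. Confirm the three subunit assignments against curated protein profiles, because automatic product names can be wrong.
2. Align McrA to a trusted ANME-1 reference, because gene callers sometimes choose the wrong start codon.
3. Copy the coordinates and strand of each gene into the record, so that others can retrieve the same sequences.
4. Enter one full-length mcrA in the order mcrBGA, because continuous, read-supported sequence establishes the layout. Integrases elsewhere are common and give no reason to change this reading.
5. Save the assembly and annotation versions with the entry, because coordinates and locus tags can change after an update.
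6. Describe the result as genetic potential, because methane oxidation activity requires its own measurement.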